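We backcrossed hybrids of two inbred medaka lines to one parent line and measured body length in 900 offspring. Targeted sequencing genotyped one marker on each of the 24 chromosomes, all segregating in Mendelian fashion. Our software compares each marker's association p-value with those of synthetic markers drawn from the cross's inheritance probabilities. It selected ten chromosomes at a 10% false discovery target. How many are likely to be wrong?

The usual estimate, target times selections, can understate errors when hidden Markov model knockoffs, the synthetic markers, underreproduce correlations. Marginal tests then favor real null variants, common or rare, which calls for sequential regression knockoffs validated with that score.

Here, derive the correlations from meiosis. Chromosomes assort independently, and each carries one marker, so genotypes are independent fair coin flips. A null chromosome's marker therefore borrows no signal and is interchangeable with its knockoffs. Knockoff wins consequently track false real wins. Keep the analysis and allow for roughly 0.10 × 10 = 1 false chromosome.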